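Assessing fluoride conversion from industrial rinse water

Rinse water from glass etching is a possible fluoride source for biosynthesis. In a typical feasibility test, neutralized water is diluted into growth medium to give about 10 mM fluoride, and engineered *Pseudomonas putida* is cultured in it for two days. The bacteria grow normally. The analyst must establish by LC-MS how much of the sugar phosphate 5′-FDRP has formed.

Begin with the cell-free liquid, calibrated for submicromolar levels. Although charged, 5′-FDRP collects mainly outside fluoride-fed *P. putida*, so extracting only biomass can miss most of it. Fluoride can harm membranes without slowing growth, but leakage has not been distinguished from export. The evidence is narrow, so confirm the distribution with this feedstock. Assay liquid, wash and cells from one culture sample, multiply each concentration by its volume, and divide by the recovery of a spike added before processing. Report the sum per milligram of dry cells.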